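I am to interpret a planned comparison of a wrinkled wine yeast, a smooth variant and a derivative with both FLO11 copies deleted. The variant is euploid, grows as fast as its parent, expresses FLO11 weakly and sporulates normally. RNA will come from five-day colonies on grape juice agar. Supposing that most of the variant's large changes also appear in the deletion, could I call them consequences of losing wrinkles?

Slow growth is the customary suspect behind shared expression patterns, but this variant keeps pace with its parent.

What bothers me is that the argument treats a manipulation as having only its advertised effect. Functions depend on common machinery, so a second one can fail unnoticed and have its consequences booked to the first. I remember that irradiating mice lacking the enzyme iNOS and replacing their marrow can also stop lymph nodes from collecting lymphocytes, possibly through a vessel defect. The low counts then pass for poor cell division.

My advertised effect is smoothness, and the unnoticed one could be feedback from Flo11. In fluffy colonies on rich medium, deleting FLO11 changes many genes, including its regulators TEC1 and MGA1, and mimics aneuploids that repress it. I can only suspect this in wine yeast, but with FLO11 low in the variant, I could badly overestimate what wrinkles do.

So I could conclude only that deleting FLO11 reproduces those changes, since losing structure can by itself alter very little. To go further, I'll request two independent isolates lacking both CIS3 copies, checked on grape juice agar for smoothness and largely normal FLO11 expression. If they stay wrinkled, we'll try another structural gene. Sequenced alongside the others, they should show any true shape response at similar strength. Shared changes missing from them I'll describe as consistent with reduced Flo11.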